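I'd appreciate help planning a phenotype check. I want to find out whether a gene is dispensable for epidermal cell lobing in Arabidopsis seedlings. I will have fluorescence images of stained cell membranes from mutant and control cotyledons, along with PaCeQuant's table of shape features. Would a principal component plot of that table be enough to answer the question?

It will reveal a marked loss of lobes, but overlap won't establish that the gene is dispensable. A mutant that hand measurement finds more lobed can blend with controls on that plot, and PaCeQuant frequently describes cells as smaller and less lobed than hand sampling does. This could reflect large, elaborate cells escaping detection, or differences in sampling and tracing combined with a plot that blurs modest changes.

If your groups overlap, reopen the images without their labels. Put a diagonal through each and draw around every in-focus cell in contact with it. Aim for 2–3 biological replicates, each with 60 or more cells from 7 or more plants per genotype.

Give area, circularity (4π × area / perimeter²) and solidity (area / convex hull area) a test apiece. More lobing generally lowers both ratios. Before favoring either method in a disagreement, trace all complete cells in a few fields and match them to the software's outlines.

Conclude that lobing is unaffected only if the confidence intervals, calculated across plants, leave no room for a meaningful difference.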